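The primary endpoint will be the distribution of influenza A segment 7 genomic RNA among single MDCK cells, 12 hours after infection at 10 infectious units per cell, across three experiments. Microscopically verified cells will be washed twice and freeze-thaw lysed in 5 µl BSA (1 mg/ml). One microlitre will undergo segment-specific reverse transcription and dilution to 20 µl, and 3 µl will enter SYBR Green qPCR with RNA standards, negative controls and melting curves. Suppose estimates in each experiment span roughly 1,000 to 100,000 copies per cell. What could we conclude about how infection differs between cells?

The first consideration is whether sampling so little material could create the spread. Each qPCR receives one fifth of the lysate multiplied by three twentieths of the cDNA, or 3% of a cell. The reported range therefore corresponds to about 30 to 3,000 RNA copies per reaction. Sampling error at the bottom is roughly 20%, or 30 to 40% with inefficient reverse transcription. That is small beside a hundredfold range, which spans nearly seven cycles.

Uneven recovery is another possibility, since RNA standards do not control for lysis. However, freeze-thawing a single cell in BSA is a reasonable direct lysis method, and by 12 hours much of the genomic RNA has reached the cytoplasm. A consistent loss would shift all estimates together. Creating this range would require recovery to vary by tens of times between identically treated cells, which is unlikely.

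Cells also receive different doses. At a mean of ten infectious units, Poisson sampling leaves almost none uninfected and gives most about 4 to 16. That may contribute, but proportional scaling would explain only about a fourfold range.

The supported conclusion is that cells exposed to the same high-dose infection differ reproducibly, by roughly two orders of magnitude, in their segment 7 genomic RNA content at 12 hours, and that most of this spread is biological. The measurement reflects synthesis minus decay and export. It does not establish infectious yield, the behaviour of other segments, or how much variation arises from cell state, timing or chance.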